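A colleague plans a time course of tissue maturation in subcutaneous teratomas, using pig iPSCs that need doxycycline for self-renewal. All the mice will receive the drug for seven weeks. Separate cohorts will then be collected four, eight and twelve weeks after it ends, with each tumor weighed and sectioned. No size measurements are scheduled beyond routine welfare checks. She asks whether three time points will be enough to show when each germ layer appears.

The placement of the time points matters more than their number, because all three could come too late. Tumors from doxycycline-dependent pig iPSCs can begin receding some three days after the drug ends, even following seven weeks of treatment. One about 10 mm wide can be near 5 mm a week after withdrawal. With only terminal weights, she could not distinguish a graft that had receded from one that never grew well.

Only one line is known to do this, and only anecdotally, so the design should test her line before she gives up the late cohorts.

She should keep the induction phase, record every tumor's diameter as it ends, and take daily caliper readings thereafter. A group left on doxycycline will show whether any loss is specific to withdrawal. She should stain that group too, since the three donor lineages might already be present.

The late collections can stand if tumors persist or grow off the drug. If they recede, she should bring collection forward into the first week or so after withdrawal.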